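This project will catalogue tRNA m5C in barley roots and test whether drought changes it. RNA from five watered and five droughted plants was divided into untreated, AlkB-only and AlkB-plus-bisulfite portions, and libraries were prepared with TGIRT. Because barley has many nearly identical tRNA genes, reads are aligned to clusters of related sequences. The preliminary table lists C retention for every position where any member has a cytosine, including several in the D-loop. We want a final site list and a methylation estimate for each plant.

Wherever expressed cluster members differ between C and T, we will first establish which members supply the retained Cs. A U-encoding member can add false signal, because modified uridines at 20, 20a and 20b, probably acp3U, survive AlkB and often read as C after TGIRT. Replicates reproduce this error, and unmodified spike-ins cannot reveal it.

1. We will tabulate each expressed member's base at every candidate and flag mixed C/T positions. Sites where all encode C will be scored normally.
2. At flagged sites, reads will be assigned using differences elsewhere that, for bisulfite reads, remain visible after conversion. The queried base will never be used, since miscalled reads would join the C variant.
3. Each plant's AlkB-only library will provide f, the C-encoding share, and e, the rate at which U-encoding members read as C. These rates depend on enzyme and conditions, so we will not borrow published values. For inseparable members, clusters encoding only U there will indicate the likely error.
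4. We will compare untreated and AlkB-only reads. Persistent mismatches at U suggest acp3U, while mismatches at C that disappear suggest m3C. One cluster may contain both.
5. We will model retention as C/(C+T) ≈ f·m + (1−f)·e, with m the conversion-resistant fraction of C-encoding transcripts. Dividing retention by f is acceptable only if e is negligible. A drought-induced shift in member expression could otherwise pass for altered methylation.
6. A call will require retention in independently assigned C-encoding reads, or retention clearly above (1−f)·e.
7. Calls will be checked against established positions, including 34, 38, 48–50 and 72. We will screen for unconverted stem runs and for 5′ retention caused by trimming leading Ts.

Only passing sites will enter the drought comparison. Failing mixed D-loop sites will be described as likely uridine misincorporation, without the label "modified cytosine". The acp3U assignment will remain an inference unless confirmed independently, for example by mass spectrometry.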